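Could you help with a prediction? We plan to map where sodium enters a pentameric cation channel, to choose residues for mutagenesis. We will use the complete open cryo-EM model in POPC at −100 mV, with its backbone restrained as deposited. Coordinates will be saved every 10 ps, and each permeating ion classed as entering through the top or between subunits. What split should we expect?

Losing track of ions between frames is unlikely at 10 ps intervals. My concern is that you are comparing traffic through competing routes whose widths you have fixed beforehand. Traffic divides according to ease of passage, so a route accidentally held tight looks unimportant, however busy it normally is.

Here the vulnerable routes are the fenestrations between extracellular subunits. They can carry most of the ions, yet be constricted in a cryo-EM structure whose pore is fully open. If yours are, expect severalfold too few inward crossings, spurious outward rectification and probably too small a lateral share. You might then pass over the very residues you should mutate. The true split for your channel has to be calculated.

Let the entrances find their own width before you count. Run about four 1 µs replicates without voltage or backbone restraints, with the agonist weakly tethered, and follow the apical, lateral and pore radii until they plateau. Without looking at currents, select at least two later snapshots with hydrated pores and representative fenestrations. Restrain each backbone to its snapshot at 5 kcal/mol/Å², apply the voltage, and choose charged residues along the routes that ions take in those runs.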